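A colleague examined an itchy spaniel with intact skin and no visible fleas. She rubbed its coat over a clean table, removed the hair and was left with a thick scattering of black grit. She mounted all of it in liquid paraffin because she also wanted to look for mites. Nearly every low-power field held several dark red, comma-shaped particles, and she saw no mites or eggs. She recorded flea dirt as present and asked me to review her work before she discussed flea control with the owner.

Several characteristic particles in nearly every field means that this coat is heavily contaminated, and at that level the slide is enough.

Microscopy becomes unreliable when a sample holds only one or two small fragments, which are easily overlooked among other debris in oil. If a trace would change treatment, it is then worth halving the dry debris and testing one half on wet blotting paper, where dissolved blood spreads into a visible halo. That precaution protects against a false negative. Here the dirt is abundant and has already been found. A positive on either test counts, so a paper result could not change the record, and there is no reason to brush the dog again for one.

The review therefore only needs to follow the ordinary procedure.

1. Confirm that the brushings were collected over a clean surface, so that the material belongs to this dog. They were.
2. Confirm that the hair was removed and the debris mounted in liquid paraffin. This was also done, and using all of it gave her more material in which to look for mites.
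3. View the slide at ×40 total magnification, with moderate light and the condenser lowered.
4. Check that the identification rests on dark red, comma-shaped or round particles, since black grit seen with the naked eye could be soil. Her description fits flea dirt.
5. Make sure that the whole coverslip has been scanned in rows for mites and eggs, because finding flea dirt early does not finish that search.
6. Record flea dirt as present and mites as not detected. If mites remain a clinical suspicion, collect more material for them.

Her reading stands, and the absence of visible fleas does not contradict it. She should go ahead and discuss flea control with the owner.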